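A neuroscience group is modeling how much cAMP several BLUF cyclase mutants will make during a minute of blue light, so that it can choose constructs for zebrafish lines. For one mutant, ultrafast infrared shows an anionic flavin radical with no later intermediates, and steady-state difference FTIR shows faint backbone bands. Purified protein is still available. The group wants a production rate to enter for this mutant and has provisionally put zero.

The model needs a rate under sustained light, so work out whether either spectrum supplies one.

First, resting molecules switch on at a rate ΦσI, the product of quantum yield, absorption cross-section and photon flux. They switch off at 1/τ, where τ is the lit-state lifetime. Balancing these flows gives ΦσI(1 − f) = f/τ, so the lit fraction is

f = ΦσI/(ΦσI + 1/τ).

The ultrafast experiment samples the outcome of one excitation. A lamp supplies repeated attempts, and each success may persist for seconds. An undetectable Φ therefore permits a substantial f.

Second, suppose a fraction d is already active without light. The total active fraction under illumination becomes

A = d + (1 − d)f.

Difference FTIR reports A − d, whereas cAMP production depends on A. Faint bands are compatible with a large A when d is large, so they cannot confirm the zero.

Third, production also depends on turnover and substrate saturation, which neither spectrum measures. Absorbing A into an apparent kcat gives

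v = kcat[E][ATP]/(KM + [ATP]).

This is what the group must measure. Look first for a partial visible red shift under steady light, which is an encouraging clue. Then, regardless of the answer, titrate ATP under continuous illumination at the intended intensity and in darkness, with wild type alongside. Couple pyrophosphate release to NADH oxidation at 340 nm, and verify it using quenched reactions that receive coupling reagents after illumination.

Finally, enter the fitted light and dark parameters into the model at cellular ATP levels. Keep kcat and KM separate, because a nearly normal ratio can conceal slower production at saturation. High dark activity could also raise cAMP before any stimulus.

How often such mutants work is unknown, and low yield and pre-activation remain proposed explanations. Measured rates let the group choose its constructs without relying on either.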